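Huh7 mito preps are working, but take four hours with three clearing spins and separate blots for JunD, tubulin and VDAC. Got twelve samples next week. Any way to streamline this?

Yes. First swap JunD for histone H3 (17 kDa) or lamin B1 (68 kDa). JunD also resides in mitochondria in some cells, including HepG2 and possibly Huh7, so its band can't establish nuclear carryover. If you added spins to remove it, they may only be costing you time and yield.

- Put everything on one membrane. H3 and lamin B1 both resolve from tubulin (50 kDa) and VDAC (31 kDa). Use two colors or cut the membrane.
- Try two clearing spins at 800 × g for 5 minutes, then pellet at 10,000 × g for 10 minutes and wash once, all at 4°C.
- Process two batches of six with conditions balanced between them, so homogenates don't sit around.

Compare the short and current protocols on one split homogenate this week. H3 or lamin B1 should be strong in the nuclear lane and barely detectable in mitochondria. If that carryover rises, keep the third spin, which costs only minutes.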